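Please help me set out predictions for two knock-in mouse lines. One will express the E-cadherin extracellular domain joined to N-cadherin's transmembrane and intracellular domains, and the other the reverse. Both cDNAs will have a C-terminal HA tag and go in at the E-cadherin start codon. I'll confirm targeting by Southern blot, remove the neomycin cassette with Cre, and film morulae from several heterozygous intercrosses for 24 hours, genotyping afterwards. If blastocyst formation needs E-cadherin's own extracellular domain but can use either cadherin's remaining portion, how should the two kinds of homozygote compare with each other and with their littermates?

Each homozygous embryo starts with normal E-cadherin supplied by its heterozygous mother, so it can compact whichever chimera it carries. Could that supply conceal the difference throughout filming? It would have to sustain a sealed, expanding trophectoderm, but maternal protein is insufficient for that even in E-cadherin-null embryos. It should delay the defect without hiding it.

As that supply dwindles, the embryo depends on its knock-in protein. Poor expression or surface delivery could then mimic a domain requirement, but using the native locus and removing the neomycin cassette make this less likely, and HA staining will let you check. Transfers and imaging could also slow development, although littermates share those conditions and will show whether 24 hours was sufficient.

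Under your hypothesis, both kinds of homozygote should initially form compact morulae. Those with the E-cadherin extracellular domain and N-cadherin remainder should then cavitate and expand much like their littermates. Those with the N-cadherin extracellular domain should fail to form a stable, expanded blastocyst, probably showing loosening outer cells or small cavities that collapse. They should make up about a quarter of that line's embryos. Wild types and heterozygotes from both crosses should form normal blastocysts.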